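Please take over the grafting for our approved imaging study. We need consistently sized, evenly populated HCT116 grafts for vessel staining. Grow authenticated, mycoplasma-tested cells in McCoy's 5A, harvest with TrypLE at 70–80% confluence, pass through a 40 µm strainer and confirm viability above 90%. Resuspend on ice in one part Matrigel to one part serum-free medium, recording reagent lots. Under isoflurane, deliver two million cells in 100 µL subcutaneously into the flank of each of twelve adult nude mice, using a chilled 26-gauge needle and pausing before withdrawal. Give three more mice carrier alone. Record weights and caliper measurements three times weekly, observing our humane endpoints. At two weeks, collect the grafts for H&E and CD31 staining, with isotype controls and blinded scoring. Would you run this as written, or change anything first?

Let's follow the cells from the tube to the section and see whether all twelve mice really receive the same thing.

Two million viable HCT116 cells should establish readily in nude mice. Straining removes clumps, a 26-gauge bore is far wider than a cell, chilling prevents premature gelling, and pausing limits leakage. Two weeks is a reasonable time for vessels to enter before extensive necrosis develops, so those choices can stand.

The first and last mouse do differ in how long their cells have waited. Cold, diluted Matrigel remains liquid, and although its viscosity slows settling, twelve anesthetized injections could take, as a rough estimate, half an hour to an hour. With little more than a milliliter of suspension, settling over even a few millimeters can change what we draw up. Equal volumes would then contain unequal cell numbers, and the initial count would never reveal it. That bears directly on getting consistently sized grafts.

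Next we can consider the carrier. Matrigel contains angiogenic factors, and a cell-free plug is remodeled differently from one containing tumor, so its vessel count is not a background we could simply subtract. However, the plan proposes no subtraction, and those three mice can still show whether carrier alone attracts vessels. Residual gel could also add to early caliper readings or leave cell-poor pockets. Against that, it is diluted by half, this line grows quickly, and the planned H&E will distinguish gel from viable tumor. Dropping it would sacrifice its help in keeping the inoculum together. The vessels will be of mouse origin, which ordinary CD31 antibody selection covers.

I would run the study with one handling precaution: gently remix the cold suspension immediately before drawing each single dose, avoiding bubbles, and inject it promptly. I am fairly confident that the design is sound. I am less sure how much settling would occur in this mixture, but uneven dosing is a credible risk that takes only seconds per mouse to reduce.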